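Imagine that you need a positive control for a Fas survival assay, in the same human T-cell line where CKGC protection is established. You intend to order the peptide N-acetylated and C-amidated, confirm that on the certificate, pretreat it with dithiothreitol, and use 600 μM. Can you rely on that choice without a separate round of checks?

Yes, you can. In those cells, that preparation protects against Fas, and at 600 μM ATP stays about where it would be with no challenge at all. Give it the full thirty minutes with dithiothreitol in water at 37°C, because untreated peptide won't preserve ATP. Handle a capped serine control identically, and keep final dithiothreitol equal throughout the plate.

Notice how much your order form accomplished. Had you written only the sequence, you would most likely have received free ends, and uncapped CKGC is said to be severely harmful to cells. Whether the ends themselves are to blame remains an open question. You chose capped material because it is known to work.

With an uncapped tube, my answer would change. You would first expose cells to the peptide alone, from 10 to 600 μM, read ATP and dead-cell staining, and look for about ninety percent of vehicle viability or more at your dose.

But you will have the certified form, the right cells and the right trigger. Use it at 600 μM as your positive control.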